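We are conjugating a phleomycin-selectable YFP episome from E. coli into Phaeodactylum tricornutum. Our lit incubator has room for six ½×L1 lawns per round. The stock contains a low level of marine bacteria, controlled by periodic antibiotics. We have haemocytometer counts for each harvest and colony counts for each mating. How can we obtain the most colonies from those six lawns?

Start with how colonies arise. If P lawns each supply H diatoms, and each mating uses n diatoms, you can perform PH/n matings. Each gives nE colonies, where E is colonies per input diatom under fixed mating and recovery conditions. The total is therefore C = (PH/n) × nE = PHE.

With P fixed, you must raise H or E. Mineral agar seems sufficient for a photosynthetic cell, and LB seems likely only to feed bacteria. Yet including 5% LB during pre-growth roughly doubles both terms, even when a few bacteria are present. The total becomes P × 2H × 2E, or about fourfold higher if you mate the whole harvest. That leads to this procedure.

1. Autoclave 10 g agar in 450 mL water. At 50°C, add 500 mL sterile L1 and 50 mL LB.
2. Grow the lawns on this for four days under lights at 18°C. Check for bacterial overgrowth by microscopy, count to obtain H, and resuspend at 5 × 10⁸ cells/mL.
3. Grow donor to an OD600 of 0.8–1.0, and resuspend each 50 mL in 600 µL SOC.
4. Spread a mixture of 200 µL of each partner on the same agar, making n = 10⁸. Incubate in darkness for 90 minutes at 30°C.
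5. Recover for two days under growth conditions, then select for 7–10 days on ½×L1 with 20 µg/mL phleomycin. Include a no-donor control.
6. Calculate E as total colonies per mating divided by 10⁸. Some colonies may be siblings.
7. Passage clones, check for surviving donors on LB at 37°C, and recover episomes in E. coli.

The two doublings are empirical, come from one strain, and have no proven mechanism. Check them by measuring H and E from both media at equal n, first reducing the bacteria if they have become abundant.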